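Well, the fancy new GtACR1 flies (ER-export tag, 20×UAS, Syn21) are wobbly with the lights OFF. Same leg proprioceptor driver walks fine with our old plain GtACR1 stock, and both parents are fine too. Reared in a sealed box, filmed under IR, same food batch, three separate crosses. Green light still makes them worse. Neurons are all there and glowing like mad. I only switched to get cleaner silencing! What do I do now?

Go back to the plain GtACR1 stock for now, because you've probably got too much of a good thing. An export tag gets channel to the membrane more efficiently, so you need less expression, while 20×UAS and Syn21 both push it up. That could make a tiny dark leak matter, or simply overload the cells. Green light making things worse fits partial impairment, and glowing neurons aren't necessarily healthy.

For a lasting fix, keep the export tag, drop Syn21 and use a 5×UAS vector such as pUAST-attB at the same landing site. The right level for GtACR1 with your driver needs testing, so go stronger only if walking is normal and silencing is too weak.

If you want to rescue the new line meanwhile, I'd try these in order.

1. Compare flies with and without supplemental retinal. Normal walking without it points to channel activity, so try a lower dose. Continued wobbling suggests protein burden or leak that doesn't need added retinal.
2. In parallel, rear a cross at 18°C to reduce GAL4-driven expression, then test at your usual temperature alongside matched controls.
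3. Add tub-GAL80ts, rear at 18°C, and shift adults to 29 to 30°C for one to three days on retinal. This avoids developmental effects and lets you look for a window with normal walking and good silencing.

Judge each version by its gait in darkness first, then by the effect of light. If the old stock's silencing seemed incomplete, try fresh retinal at 1 mM and a measured green intensity series before building anything, as that may be all you needed.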